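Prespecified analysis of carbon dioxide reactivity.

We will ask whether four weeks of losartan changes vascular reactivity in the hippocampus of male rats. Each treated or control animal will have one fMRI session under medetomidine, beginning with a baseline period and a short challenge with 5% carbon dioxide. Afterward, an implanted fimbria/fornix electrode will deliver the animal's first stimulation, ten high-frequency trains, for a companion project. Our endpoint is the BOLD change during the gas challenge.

All technically adequate sessions will be pooled within their treatment group.

For each rat, we will calculate 100 × (signal / baseline − 1), where signal is the mean hippocampal intensity during the challenge plateau and baseline is the mean just before the gas is switched. Exclusions for motion or failed gas delivery will be made without knowledge of treatment.

The companion project faces a complication. In male rats sedated with medetomidine, identical high-frequency fimbria/fornix trains evoke a first hippocampal response that fades promptly in some sessions and persists in others. The persistent sessions also show larger responses to late trains. Anyone comparing those responses needs to classify sessions blind and count them by group, because unequal proportions can resemble a drug effect.

Our endpoint is complete before the first pulse, so neither kind of evoked response contributes to it. Dividing the gas data by what happens afterward would only shrink the sample. We will compare losartan with control using Welch's t test and report the mean difference with its 95% confidence interval.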